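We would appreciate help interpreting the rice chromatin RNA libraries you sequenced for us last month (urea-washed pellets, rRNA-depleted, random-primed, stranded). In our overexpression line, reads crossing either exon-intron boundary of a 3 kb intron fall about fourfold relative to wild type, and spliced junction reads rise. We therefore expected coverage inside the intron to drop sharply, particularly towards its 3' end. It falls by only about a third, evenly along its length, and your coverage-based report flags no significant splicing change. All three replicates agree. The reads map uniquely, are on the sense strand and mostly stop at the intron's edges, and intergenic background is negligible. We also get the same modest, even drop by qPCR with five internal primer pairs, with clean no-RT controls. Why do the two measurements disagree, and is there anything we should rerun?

The likeliest explanation is that your overexpression line does splice this intron more efficiently, but the excised intron lingers in the chromatin pellet despite the urea wash. Boundary reads come only from unspliced RNA, whereas internal reads and amplicons also count excised lariats and their linear products. A pool of excised introns would give the coverage stopping at the splice sites that you describe. For example, if precursor supplied 45% of the wild-type signal and fell fourfold while the excised pool stayed constant, coverage would drop by only a third. If degraded slowly from the 5' end, excised introns also contribute most at the 3' end, which could mask the steeper drop you expected there.

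There is no need to resequence, as your qPCR confirms the coverage. Our report cannot separate these forms, so its negative result does not argue against a splicing change. Instead, calculate the unspliced fraction at each splice site as boundary reads divided by boundary plus spliced reads, and compare genotypes across replicates, using the gene's other introns as controls. Check also that the extra spliced reads join the expected exons.

At the bench, the quickest confirmation is qPCR across both boundaries and the spliced junction, alongside an internal amplicon, on your existing random-primed cDNA. Calibrate the boundary and internal assays against genomic DNA. Internal signal should exceed boundary signal, and by more in the overexpression line.

Run your five calibrated internal assays on total RNA too. If wild-type signal rises towards the 3' end, suggesting slow degradation, faster splicing should make the overexpression/wild-type ratio rise too. If wild-type signal declines, a rising ratio points to slower splicing instead.

For direct evidence, treat about 1 µg of RNA with 2 to 3 units of RNase R for 15 to 30 minutes at 37 °C, alongside a mock digest. Survival of internal signal while a linear control disappears supports a lariat, which you can confirm by sequencing an outward-facing RT-PCR product across the branch point. A negative result is inconclusive, because large lariats nick easily and debranched introns are digested. In that case, a northern blot with an intron probe should distinguish excised intron from precursor, and reveal the less likely alternative of a separate transcript within the intron.

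I would report the result as increased splicing efficiency, since measuring a faster rate directly would need a time course.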